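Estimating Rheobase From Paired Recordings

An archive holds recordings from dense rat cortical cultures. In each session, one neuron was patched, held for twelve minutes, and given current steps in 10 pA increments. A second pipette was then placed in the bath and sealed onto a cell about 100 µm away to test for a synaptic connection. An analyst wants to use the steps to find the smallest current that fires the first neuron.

Most people would begin by finding the lowest step that produces a spike, and here that is correct. Paired recordings need more care when excitability is tested shortly after a nearby approach or seal. The mechanical disturbance sends calcium through the network, and recruited cells have lowered thresholds for minutes without any change in input resistance. Measurements must then be deferred until five, or better ten, minutes after the last attempt.

In this archive, the steps were finished before the second pipette entered the bath, so its approach cannot have affected them. The first neuron had also been given twelve minutes to recover from its own seal. No sweeps need to be excluded or adjusted on this account.

Apply the normal criteria for resting potential and access resistance, arrange the sweeps by current, and take the first amplitude that evokes an action potential. The true rheobase lies between that value and the step 10 pA below it. Report the step duration and starting voltage alongside the estimate, since both influence the current required.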